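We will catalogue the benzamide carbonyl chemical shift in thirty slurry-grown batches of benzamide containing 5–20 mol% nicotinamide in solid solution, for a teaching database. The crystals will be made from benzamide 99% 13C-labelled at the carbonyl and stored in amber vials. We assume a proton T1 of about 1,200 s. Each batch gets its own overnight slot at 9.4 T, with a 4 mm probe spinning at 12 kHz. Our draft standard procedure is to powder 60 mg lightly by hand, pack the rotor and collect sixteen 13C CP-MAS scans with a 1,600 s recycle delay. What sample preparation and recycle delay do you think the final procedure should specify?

Sixteen scans at 1,600 s take a little over seven hours, which fits the slot. Cross-polarisation recovers with the proton T1, and sensitivity per unit time peaks near 1.26 times that value, or about 1,500 s. The draft is therefore sensible if the assumed relaxation time holds.

That number is what I trust least, since nicotinamide content and defects could change it between batches. If it were really three times longer, I would recover about 36% of the magnetisation instead of 74%. But 60 mg contains roughly 0.4 mmol of labelled carbonyl, so halving the signal would still leave a very strong peak. If T1 were much shorter, I would merely have waited unnecessarily in a slot already allocated. Neither error moves the resonance, and I am cataloguing positions, so unequal saturation hardly matters.

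Could the preparation change what I am measuring? Benzamide is polymorphic, and nicotinamide can alter which packing is favoured, so a transformed powder might give a clean but misleading shift. Yet slurry growth tends to deliver the stable form for that composition, and light, dry hand powdering supplies little energy. I see no good reason to expect conversion. Milling or paramagnetic doping to shorten T1 would disturb the material more, to save time that I do not need.

The heavy labelling also looks harmless. With one enriched site per molecule, carbon couplings are intermolecular and small compared with 12 kHz spinning. Sidebands fall about 119 ppm from the centreband, well clear of it. Residual coupling to nitrogen-14 may shape the line, but does so consistently at a fixed field. Natural-abundance nicotinamide contributes negligibly, and modest spinning warmth leaves the crystals far below their melting range.

I would keep the procedure as drafted: powder 60 mg lightly by hand, pack the rotor, and collect sixteen CP-MAS scans with a 1,600 s recycle delay. I am confident this will give good carbonyl shifts within each overnight slot.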